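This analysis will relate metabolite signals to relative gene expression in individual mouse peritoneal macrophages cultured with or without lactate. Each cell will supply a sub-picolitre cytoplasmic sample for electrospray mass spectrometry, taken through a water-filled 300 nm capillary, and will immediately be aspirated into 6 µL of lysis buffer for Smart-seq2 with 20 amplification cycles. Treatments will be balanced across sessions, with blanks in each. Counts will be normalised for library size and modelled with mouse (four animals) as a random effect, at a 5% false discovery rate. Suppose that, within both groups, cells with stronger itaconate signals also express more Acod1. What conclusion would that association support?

I first ask what the spectrometer actually sees. In negative mode, itaconate is an ion near m/z 129.02, and without separation that peak can also contain isomers such as mesaconate, or fragments formed from aconitate in the source. Could these produce the association? Mesaconate in macrophages largely derives from itaconate, so it would report the same pathway. Aconitate is the enzyme's substrate, and I see no strong reason for it to track Acod1 if itaconate were absent. Itaconate can also reach millimolar levels in activated macrophages, giving roughly hundreds of attomoles or more per sample, so it is the likeliest contributor. Comparing fragmentation with standards would firm up the assignment.

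Next I wonder about sampled volume and spray efficiency, which could easily vary severalfold. To create this result, though, they would have to track Acod1's share of a separately measured, normalised library. Random variation would mostly weaken the correlation. If bigger or healthier cells simply gave better measurements on both platforms, I would expect most metabolites to rise with Acod1 and with the number of genes detected, which I can check in the same data.

Could the puncture itself induce Acod1? Immediate lysis leaves too little time for appreciable new transcript, let alone enzyme and product. With no biological link, then, I would expect little relationship within either group, since pooling treated and untreated cells cannot explain a correlation found inside each.

I would conclude that, provided the association passes the planned model and threshold, macrophages with higher relative Acod1 expression tend to contain more itaconate, with or without lactate. That supports real cell-to-cell variation in this pathway and fits Acod1 encoding the enzyme that makes itaconate. It does not by itself establish flux, absolute concentration or causation, and any effect of lactate needs the separate comparison between treatments.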